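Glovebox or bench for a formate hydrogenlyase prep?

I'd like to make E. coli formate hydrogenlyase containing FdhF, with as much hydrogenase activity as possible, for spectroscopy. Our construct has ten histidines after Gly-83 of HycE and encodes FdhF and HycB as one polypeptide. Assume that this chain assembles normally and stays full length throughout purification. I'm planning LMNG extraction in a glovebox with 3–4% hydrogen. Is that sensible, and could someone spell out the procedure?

Yes, use the glovebox. When FdhF is a separate polypeptide, anaerobic purification under hydrogen leaves next to none of it on the complex, even though hydrogenase activity is high. People who need its contacts therefore purify in air.

Your FdhF is covalently joined to a core subunit, and the chain stays intact, so it cannot wash away. Working in air would cost you roughly 20-fold in hydrogen uptake, impair the [NiFe] site and lose more of the membrane arm, all to retain something you already keep.

Here is the procedure.

1. Degas the buffers and leave them in the box for more than 24 hours. Keep oxygen under 1 ppm, and use sealed vessels for anything that has to go outside.

2. Grow the cells by anaerobic glucose fermentation. Suspend 10–20 g in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT, plus 50 µg/mL lysozyme, 10 µg/mL DNase I and protease inhibitors.

3. Break them with two passes at 1.8 kbar. Spin out debris at 4,000g for 15 minutes, then collect membranes at 100,000g for an hour.

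4. Solubilize for an hour in the same buffer containing 0.5% LMNG. Drop to 0.005% from then on.

5. Apply the extract to a 5 mL nickel column at 50 mM imidazole and wash with six column volumes. Run a gradient to 1 M, pooling what elutes at 70–300 mM.

6. Concentrate to 2–4 mg/mL and gel-filter. Of the two main peaks, you want the earlier, as the later is missing the membrane subunits.

7. Run a gel and measure hydrogen uptake. Look for FdhF at the combined mass of the fusion, above its usual 80 kDa position, and confirm the band by mass spectrometry as part of routine characterization.

For this construct, keep the whole preparation anaerobic, just as you planned.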